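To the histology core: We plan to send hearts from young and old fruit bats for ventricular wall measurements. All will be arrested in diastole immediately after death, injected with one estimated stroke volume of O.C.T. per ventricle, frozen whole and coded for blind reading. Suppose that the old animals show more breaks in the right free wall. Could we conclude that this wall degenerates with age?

Reply: Post-mortem decay is the usual objection to such a finding, but immediate processing makes it unlikely here.

What catches my attention is that you would be scoring damage in a hollow structure after solidifying fluid inside it. Ice needs more space than the water it came from, and frozen tissue has little give. Together these can open defects that were never there in life.

Your injected medium could do this to the right free wall. Nor need it affect both ages equally: if your estimate is more generous relative to the old animals' actual chambers, they could split more often with perfectly healthy muscle. You would then report a preparation artefact as degeneration, and blind reading would not protect you.

So breaks alone wouldn't support the claim. Small bird hearts can look sound after receiving one predicted stroke volume and still rupture on the right when frozen. Expansion is probably responsible, though that is unproven. Halving the volume preserves both the wall and the outline of the cavity in those birds, but whether it suits bats needs checking. Please send spares of both ages first, some with your planned fill and some with half, all frozen identically. If filling causes the breaks, they should become rarer at the lower volume. We'll go lower still if tears remain, and look for leakage if cavities collapse. Prepare the study hearts only after that, using a single fraction for both ages.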